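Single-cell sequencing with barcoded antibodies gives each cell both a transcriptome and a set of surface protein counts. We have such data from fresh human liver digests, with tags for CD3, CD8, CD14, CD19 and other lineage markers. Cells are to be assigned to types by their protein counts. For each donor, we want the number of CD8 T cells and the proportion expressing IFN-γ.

Labelling every CD14-tagged cell myeloid would undercount CD8 cells and probably their activity. Tags detect protein regardless of origin, and strongly cytokine-producing liver T cells can acquire CD14 without transcribing it.

Suppose fraction f of N CD8 cells carries CD14, with IFN-γ-positive proportion p, versus q elsewhere. Producers number Nfp + N(1 − f)q. Exclusion loses Nf cells and reports q, falling short by f(p − q).

Therefore remove doublets, identify cells by CD3 and CD8, and examine CD14 afterwards against isotype tags. Laboratories report differing frequencies, so estimate f per donor.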